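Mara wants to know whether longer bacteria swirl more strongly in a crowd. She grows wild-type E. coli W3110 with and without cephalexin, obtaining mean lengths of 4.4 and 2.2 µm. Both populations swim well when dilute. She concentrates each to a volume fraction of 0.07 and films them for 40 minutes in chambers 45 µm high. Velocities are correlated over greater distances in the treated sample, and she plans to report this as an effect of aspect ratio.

**1. What else could explain her result?**

The treated cells may be sticking together. Cephalexin elongation can strongly increase autoaggregation through Antigen 43, the adhesin encoded by flu. Cells in a clump move together, which could inflate correlations, although the bias has no established size or direction. Good dilute swimming cannot exclude this, because isolated cells rarely meet.

**2. What should she do before crediting shape?**

She should examine both cultures for clumps after 40 minutes at 0.07, by microscopy or settling. If they stay dispersed, she can keep her strain. If Antigen 43 causes clumping, she should repeat both lengths in Δflu. She must confirm that the untreated mutant resembles its parent in collective motion and chemotaxis, and that elongated mutants swim normally and stay separate.

**3. Should longer, dispersed cells swirl more strongly?**

She should not assume so. At matched volume fraction, doubling length can weaken collective motion in chambers this deep and make little difference in very shallow ones. Evidence across strains is thin, so she should test several heights herself.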